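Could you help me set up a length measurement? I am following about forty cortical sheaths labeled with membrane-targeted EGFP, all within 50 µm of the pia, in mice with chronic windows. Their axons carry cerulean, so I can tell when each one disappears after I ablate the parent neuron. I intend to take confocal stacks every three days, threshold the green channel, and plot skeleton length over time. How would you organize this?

I would move the whole series to a two-photon microscope, using 950 nm for EGFP to avoid exciting cerulean. Once its axon goes, a sheath can become bright beads on a very dim thread of membrane. Confocal can lose the thread, so your skeletons would probably shrink more than the sheaths do. Pick your threshold on degenerating pilot sheaths, examine every apparent break slice by slice, and measure beads and thread together. The size of the error is unknown, but you can gauge it by scanning some damaged and intact sheaths on both instruments back to back.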